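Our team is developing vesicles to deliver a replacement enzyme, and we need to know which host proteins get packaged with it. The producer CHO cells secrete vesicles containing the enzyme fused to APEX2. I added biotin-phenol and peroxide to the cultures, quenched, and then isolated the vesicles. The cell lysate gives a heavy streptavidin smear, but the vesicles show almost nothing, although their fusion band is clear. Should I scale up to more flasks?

Change the order first. Vesicles dispersed in medium can escape labelling while cells label well, possibly through dilution, and collecting more afterwards adds no tags.

Harvest untreated medium, clear it, ultrafilter about tenfold and pellet by polymer precipitation. Keeping that pellet intact and undisturbed, apply 500 µM biotin-phenol for 30 minutes and then 1 mM H2O2 for one minute. Quench and wash before lysing. Evidence for this fix is limited and comes from another cell line, so confirm that your smear exceeds that of a pellet without peroxide.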